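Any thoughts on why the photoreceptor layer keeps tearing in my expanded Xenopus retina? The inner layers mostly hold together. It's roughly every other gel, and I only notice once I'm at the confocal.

My best bet is that the photoreceptor layer isn't softening enough to expand with the gel. Xenopus rod outer segments are large and densely packed, so they can resist swelling and crack while the inner retina expands normally. I'd consider these causes, in order:

- Incomplete denaturation typically leaves cracks between underexpanded clumps. Assuming you're using U-ExM, denature for 90 minutes at a verified 95°C in plenty of buffer. For a proteinase K protocol, extend digestion instead. Attached pigment epithelium and especially sclera add resistance, so remove what comes away easily.
- Poor infiltration or polymerization leaves soft patches or holes, and variable setting time could explain why only half fail. Soak in monomer without APS and TEMED for 1 to 2 hours on ice, then gel with fresh APS. Use spacers so that gel covers the photoreceptors, and keep them away from bubbles and edges, where oxygen inhibits setting.
- Mechanical damage gives either snapped outer segments from dissection or splits through the gel itself from handling. Dark-adapting the animals makes the pigment epithelium easier to peel. Move gels while they're shrunk in PBS, supported on a coverslip.

The quickest way to distinguish these is to find out when the tear appears. Photograph each sample under a dissecting scope after gelation, after denaturation, after expansion and after mounting, adding DAPI if you need contrast. Damage present from the start implicates dissection, cracks that open during swelling suggest denaturation or infiltration, and late tears point to handling.

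Next time, split one retina between your current protocol, longer denaturation and a longer monomer soak, with three or four gels each, since a single good gel could be luck. Expanding through decreasing PBS concentrations is also gentler. If tearing persists, switch to 15 to 20 µm cryosections, which infiltrate and denature much more evenly.

If the outer segments themselves are broken or swollen within an intact gel, they may be underfixed. Compare 15 minutes in 4% PFA with 3 hours followed by 24 hours in 2%. The long schedule protects dog outer segments, but frog may differ, so check both their shape and the expansion factor.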